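Gland RNA sequencing is meant to rank secreted peptides by abundance. For unknown reasons, some genes gather most of their reads in a long untranslated tail, so counting the entire transcript can lift a barely produced peptide towards the top.

A cell reporter is meant to quantify the growth factor GDF11 after acid activation. In partly purified medium, acid can also unmask unrelated activity, possibly TGFβ, which swells the estimate. In each case, something extra is booked to the target.

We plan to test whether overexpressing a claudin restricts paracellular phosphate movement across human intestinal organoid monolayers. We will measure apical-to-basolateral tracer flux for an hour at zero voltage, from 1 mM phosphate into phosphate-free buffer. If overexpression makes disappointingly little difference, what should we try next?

Again an aggregate stands in for one part, and will overstate it by whatever else contributes.

| Total | Wanted | Possible extra |
|---|---|---|
| Transcript reads | Coding reads | Tail reads |
| Reporter signal | GDF11 | Other activity |
| Absorptive flux | Junctional diffusion | Carrier transport |

Carriers could make well-sealed junctions appear open, hiding the claudin's effect.

That is only a suspicion in organoids, but neither saturation nor weak expression makes a carrier negligible. Mouse jejunum preferentially absorbs at 2 mM, despite passing phosphate equally both ways at 70 mM. Next, therefore, reverse the 1 mM gradient and tracer in sister monolayers of both lines. Call the flux paracellular only if the directions agree. If absorption is greater, compare the lines on reverse flux divided by concentration.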